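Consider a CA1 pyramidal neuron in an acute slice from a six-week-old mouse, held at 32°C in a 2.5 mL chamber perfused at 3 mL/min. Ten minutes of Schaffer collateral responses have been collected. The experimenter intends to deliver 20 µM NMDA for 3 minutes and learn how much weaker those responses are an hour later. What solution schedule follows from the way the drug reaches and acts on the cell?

During a rinse, a mixed chamber of volume V at flow Q obeys dC/dt = −QC/V, giving C = C₀exp(−Qt/V). Here V/Q is 50 seconds, so 30% of the NMDA remains after a minute, and 95% removal takes 2.5 minutes. Tissue lags further.

Receptor current depends on both agonist binding and relief of magnesium block. Since the cell is already depolarized, leftover NMDA can probably sustain the current that keeps it so. Some neurons never recover, and averaging the rest may favor resistant cells.

Dilution is slow, so block the receptors instead:

1. Use carbogenated artificial cerebrospinal fluid containing 1.3 mM Mg²⁺ and 1 mM ascorbate from baseline onward.
2. As NMDA delivery ends, bring in 100 µM APV for 5 minutes through a primed, delay-matched line.
3. Resume normal perfusion.

Timing follows from the same reasoning: early APV blocks induction, while late APV leaves the tail unopposed. Correctly timed, it still allows responses to fall by roughly a third, which should be judged against APV-only controls. These settings are workable rather than optimized, so verify that resting potential recovers.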